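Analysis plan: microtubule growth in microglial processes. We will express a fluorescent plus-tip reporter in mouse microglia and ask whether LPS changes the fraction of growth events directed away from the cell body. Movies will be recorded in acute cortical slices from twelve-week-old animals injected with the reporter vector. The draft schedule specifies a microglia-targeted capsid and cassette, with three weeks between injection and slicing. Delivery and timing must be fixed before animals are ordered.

Specialized delivery and a long wait can be unnecessary for neonatal mouse microglia cultured in serum, where standard AAV-DJ can express within two days, although laboratories differ and a pilot is needed. Our cells will be transduced in the adult brain, so that shortcut cannot be assumed. We will retain the targeted vector and three-week interval, confirming microglial labeling and trackable comets in the first animals. We will then divide outward tracks by total tracks for each cell, average within each mouse, and compare treatments with mice as the replicates.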